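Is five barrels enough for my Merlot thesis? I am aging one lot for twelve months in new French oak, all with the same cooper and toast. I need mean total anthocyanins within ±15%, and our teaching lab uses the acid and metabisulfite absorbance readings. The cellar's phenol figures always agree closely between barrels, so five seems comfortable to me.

It probably is not enough with that assay. In aged wine, its subtraction leaves a small remainder, and the between-barrel coefficient of variation (CV) can be 30–50%, roughly tenfold that of phenols. Solving n = (t × CV/15)² at 95% confidence gives about 26 barrels for a CV of 37%.

Before buying more or dropping anthocyanins, run HPLC or the pH-differential assay alongside yours on similar year-old barrels. They can give 3–10%, though the evidence is slim and the reason unknown. If you confirm that, five should suffice.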